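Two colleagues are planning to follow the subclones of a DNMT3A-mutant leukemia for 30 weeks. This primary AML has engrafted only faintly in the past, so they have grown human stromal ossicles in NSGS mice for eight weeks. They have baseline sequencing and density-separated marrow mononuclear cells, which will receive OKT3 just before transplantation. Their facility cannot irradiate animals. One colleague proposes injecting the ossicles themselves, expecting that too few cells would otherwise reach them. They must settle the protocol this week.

Human cell counts in such mice arise from two competing populations, the blasts and the T cells transplanted with them.

Question 1. How could the proposal spoil that competition?

Inside ossicles or bone, T cells can survive a short OKT3 pretreatment that would control them in the circulation. A faintly engrafting AML offers little opposition, and graft-versus-host disease may force euthanasia before there are subclones to study.

Question 2. Which protocol should they adopt without an irradiator?

They should transplant intravenously, because AML reaches unirradiated ossicles and grows about as well as after direct placement. Each recipient should get 0.4–1.0 million cells, taken unwashed from a 15–30 minute incubation with 1 µg OKT3 per million.

Question 3. How will they know it worked?

Experience is narrow and not uniform across labs, so they need their own confirmation. They should watch weight and health, and score blood monthly for human T cells and leukemia separately, using 1% for each. At harvest, they should examine ossicles individually and compare variant allele frequencies in sorted blasts from replicate mice with baseline.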